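Can a cell vanish from a count without leaving the tissue? In cultured mouse inner ear, high-dose cisplatin nearly erases the protein used to identify hair cells, probably by blocking protein synthesis. The cells remain, yet appear lost. Any census is vulnerable when harm also dims its identifying mark.

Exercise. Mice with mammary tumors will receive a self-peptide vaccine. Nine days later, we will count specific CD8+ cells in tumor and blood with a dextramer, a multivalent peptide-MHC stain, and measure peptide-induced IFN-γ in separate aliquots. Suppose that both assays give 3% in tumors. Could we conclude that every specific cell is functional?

Solution. Dextramer binding corresponds to the hair cell protein, and the tumor to the drug. In vaccinated melanoma-bearing mice, the related tetramer stain overlooks impaired cells that still make some IFN-γ, probably because receptor density or affinity is low. Dextramers may do likewise, so matching percentages could conceal both missed cells and poor function.

The conclusion does not follow, because such stains are unsafe denominators. Report both frequencies and check whether staining falls behind IFN-γ in tumor relative to blood. Then dilute peptide tenfold in series from about 1 µg/mL, normalising to each sample's top response and confirming a plateau. Impairment should appear as weaker intermediate-dose responses, less IFN-γ per cell or less degranulation than in spleen.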